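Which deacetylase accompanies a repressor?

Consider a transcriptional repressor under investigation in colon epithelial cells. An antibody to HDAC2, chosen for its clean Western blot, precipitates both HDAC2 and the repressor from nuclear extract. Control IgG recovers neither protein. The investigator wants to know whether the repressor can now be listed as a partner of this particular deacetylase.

The assignment is premature. An antibody selective for denatured HDAC2 may also capture folded HDAC1 and its partners, which IgG cannot reveal. Probe input, IgG and IP lanes for the repressor and both deacetylases, even if HDAC1 seems absent from the extract. Because the two enzymes share complexes, the essential test is an identical pulldown from HDAC2-knockout cells. If HDAC1 and the repressor disappear from the precipitate but remain in the input, recovery depends on HDAC2. If both persist above IgG, the antibody cross-reacts and the paralog remains unresolved.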